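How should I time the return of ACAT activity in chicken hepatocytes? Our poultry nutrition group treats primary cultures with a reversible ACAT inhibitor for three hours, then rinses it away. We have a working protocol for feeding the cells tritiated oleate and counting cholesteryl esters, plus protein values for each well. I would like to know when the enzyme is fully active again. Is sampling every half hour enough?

That spacing is a reasonable start, but change the assay. While ACAT is blocked, cholesterol collects nearby. Rinsing lets the freed enzyme consume this backlog, so live cells can exceed control labeling before the enzyme has fully recovered. Dividing by protein cannot fix that. Give every sample the same excess of cholesterol instead.

1. Lyse treated and identically rinsed vehicle wells in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors.
2. Mix 10 µL with 100 µL of micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate), and chill for five minutes.
3. Shake with about 10 nmol of albumin-bound radiolabeled oleoyl-CoA for ten minutes at 37°C.
4. Extract with 2:1 chloroform:methanol, isolate cholesteryl ester by TLC, and express blank-corrected counts per milligram of protein relative to time-matched vehicle.

Dilution could hide inhibition, so confirm that unrinsed cells still give a dose response. Experience with this method comes from mammalian lines, so also check linearity with time and protein in your chicken lysates.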